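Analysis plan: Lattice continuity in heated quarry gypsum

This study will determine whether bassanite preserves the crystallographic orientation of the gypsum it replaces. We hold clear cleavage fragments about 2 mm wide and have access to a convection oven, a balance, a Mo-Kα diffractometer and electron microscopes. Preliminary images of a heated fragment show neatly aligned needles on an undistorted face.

The primary comparison will be between sizes prepared before heating. Fragments alone cannot answer the question, because their aligned faces can cover an essentially random interior that dominates X-ray patterns. The likely cause is recrystallization from internal water that convection cannot remove.

We will grind part of the raw stock below 35 µm and heat it uncovered alongside whole fragments for one hour at 130 °C. Fractional conversion will be percentage mass loss divided by 15.7, and products will be held under dry nitrogen.

The powder will be deposited from absolute ethanol onto carbon-coated grids for brief electron diffraction at multiple positions on multiple grains. Our criterion for inheritance is a single-crystal bassanite pattern from a porous grain that started as one crystal. Rings appearing during exposure will be checked against CaO.

Fragments will undergo a full X-ray rotation in 5° increments. Featureless pole figures will establish bulk randomness at that size only. Since size and technique change together, locating the crossover will require a thickness series measured by one technique.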